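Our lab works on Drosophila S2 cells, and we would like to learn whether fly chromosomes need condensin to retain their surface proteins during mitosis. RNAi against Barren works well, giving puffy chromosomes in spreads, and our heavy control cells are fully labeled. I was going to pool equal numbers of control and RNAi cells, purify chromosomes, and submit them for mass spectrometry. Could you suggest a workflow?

Those puffy chromosomes matter, because they may survive lysis and gradients poorly. Condensin depletion can cost about half the relative yield, which in pooled cells would mimic the loss of surface proteins you are looking for. A histone correction afterward may just push background proteins upward.

Grow extra RNAi cells and aim for about 80% mitotic cells, since interphase nuclei contaminate the preparation. Make about three isolations from each population on its own, under the same conditions, and pool within each. Before adding SDS, find each DNA concentration c with PicoGreen in its linear range. Take volume m/c from each pool, with the DNA mass m limited by the poorer one, and mix. Once you see core histones near 1:1, calculate log2(R_protein/R_H4), where R is RNAi/control.

This reasoning comes from one chicken cell line, so test it in flies. Less DNA per mitotic cell with unchanged micrococcal nuclease spacing suggests poor recovery. Repeat modest effects with new pools, and stain intact cells, because the spectrometer sees only surviving chromosomes.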